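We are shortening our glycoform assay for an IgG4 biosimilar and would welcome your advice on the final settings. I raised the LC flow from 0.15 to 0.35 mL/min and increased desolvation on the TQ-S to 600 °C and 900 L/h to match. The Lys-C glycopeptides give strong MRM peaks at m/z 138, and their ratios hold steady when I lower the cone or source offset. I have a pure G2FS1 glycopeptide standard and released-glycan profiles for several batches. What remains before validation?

The extra heat and gas need testing, because they can break sialylated glycopeptides during drying. Steady ratios at different cone and offset values cannot exclude that.

Inject pure G2FS1 and record both its own channel and the G2F channel. At the standard's retention time, calculate the fragmented fraction as G2F area divided by the sum of both areas.

Measure that fraction at all eight combinations of low and high temperature, gas flow and capillary voltage. Reasonable trial levels are 350 and 550 °C, 400 and 800 L/h, and 2.5 and 3.5 kV. Add several midpoint injections. Fit both the fraction and the G2FS1 signal, then choose minimal breakdown with usable intensity. Capillary voltage will probably have the smallest effect. Your faster flow may need extra gas, but remeasure after every increase.

Check cone and offset against the same fraction, as their lack of effect is established for only one backbone. Then derive response corrections from some of your profiled batches and validate on the others, watching for sialylation that reads low.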